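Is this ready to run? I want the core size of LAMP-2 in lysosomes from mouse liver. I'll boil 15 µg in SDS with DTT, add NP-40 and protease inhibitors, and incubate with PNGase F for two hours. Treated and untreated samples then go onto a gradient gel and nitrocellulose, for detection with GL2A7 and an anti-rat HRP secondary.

Best answer: Most people would worry about folding keeping the enzyme from its sites, but your boiling in SDS and DTT covers that.

I'd look instead at how you modify the target before asking a single probe to find it. Recognition depends on a small patch of a molecule, and versions lacking that patch read as missing. Influenza typing primers developed mainly on bird viruses can fail on virus-rich pig swabs, probably because they fit those lineages poorly.

Your unfamiliar version is deglycosylated LAMP-2, and you could end up blaming a perfectly good transfer. In mouse fibroblast lysates, GL2A7 can go blank after PNGase F instead of showing a 40–50 kDa band. The mechanism is untested and labs disagree, so for liver this is a suspicion to check.

Make your untreated sample a true mock, with identical boiling and incubation. Probe the digest for LAMP-1 with C54H11 too. A normal mock and strong, shifted LAMP-1 would point to lost binding if GL2A7 shows nothing. Confirm that, and take your size, with an independent antibody validated on deglycosylated LAMP-2.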